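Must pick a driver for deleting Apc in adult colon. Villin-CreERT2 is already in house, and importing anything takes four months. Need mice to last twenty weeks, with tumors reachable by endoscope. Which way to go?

Use your Villin-CreERT2, but induce locally with 4-hydroxytamoxifen in the distal colon. Systemic tamoxifen recombines throughout the intestine, so homozygous floxed mice become moribund within days, while heterozygotes mostly develop small intestinal tumors beyond the endoscope's reach.

In homozygous Apc-floxed mice, inject about 50 to 100 microliters of 100 micromolar 4-hydroxytamoxifen under the mucosa through the endoscope, using a fine needle of around 33 gauge. Make one or two blebs, 1 to 3 cm from the anus. A visible, persistent bleb is your best sign of success, and adenomas usually appear within several weeks. Pilot five or six mice, scoping every two to three weeks and watching for weight loss, bleeding and prolapse. For twenty weeks, favor one site, since obstruction is the main limit.

If you can't inject, a Cre virus enema in floxed mice also gives distal tumors without a driver, although take is more variable. CDX2-CreERT2 with low-dose tamoxifen is worth importing if you need large cohorts without procedures, but its cecal and proximal tumors can shorten survival unseen.

Expect adenomas from Apc loss alone. Reliable invasion needs additional mutations, such as Kras and Trp53.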